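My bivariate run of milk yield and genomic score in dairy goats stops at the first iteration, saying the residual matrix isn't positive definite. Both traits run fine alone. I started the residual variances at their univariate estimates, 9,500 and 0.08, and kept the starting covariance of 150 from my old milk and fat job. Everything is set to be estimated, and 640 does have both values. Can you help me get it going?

The starting covariance of 150 is the problem. With variances of 9,500 and 0.08, its magnitude must be below the square root of their product, about 27.6, and 150 implies a correlation of 5.4.

1. Set the starting residual covariance to 2.8, a correlation of about 0.1. Avoid exactly zero, which some programs, including BLUPF90, treat as fixed.
2. Check the genetic matrix too. Use the univariate genetic variances, with a covariance of about 0.3 times the square root of their product.
3. Rerun, making sure no saved restart file overrides the new values.

If it stumbles later, divide milk yield by 100, its variances by 10,000 and the covariances by 100, and run a few EM rounds before switching to AI REML.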